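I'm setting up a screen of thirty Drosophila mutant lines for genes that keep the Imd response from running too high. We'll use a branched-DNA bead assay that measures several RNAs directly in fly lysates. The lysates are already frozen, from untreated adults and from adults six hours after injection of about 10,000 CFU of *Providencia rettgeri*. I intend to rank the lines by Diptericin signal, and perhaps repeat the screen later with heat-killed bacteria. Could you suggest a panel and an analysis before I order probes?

Rank the lines by *Attacin D* (*AttD*). This matters more than anything else in the plan, because under your conditions a fly missing a true negative regulator can have ordinary Diptericin levels. You could discard the very lines you want, whichever instrument reads the RNA.

1. Order probes for *AttD*, *Defensin* and stable housekeeping genes. *AttD* depends only on Imd in this infection and can surpass the normal response. Diptericin is optional as proof of induction, and hits need not show an increase in it.

2. Prepare *pirk* mutant lysates with matched wild type. The support for *AttD* comes from two regulators and a few challenges at six hours, and other labs' findings are inconsistent. If *pirk* flies show no excess, negatives will tell you little. Try another transcript, or a lower dose to look for a ceiling.

3. Keep signals within the assay's linear range, subtract background, and normalize to the housekeeping genes. Divide each value by the infected wild-type mean. Include every line's untreated samples to spot baseline changes.

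4. Shortlist lines whose infected *AttD* ratio is consistently above one across biological replicates. There is no established effect size to expect for a new mutant.

5. Consult *Defensin* only for clues to mechanism. Toll and Imd both feed it here, which can hide the loss of a regulator such as Pickle that represses transcription driven by Relish alone. High *AttD* with normal *Defensin* points toward that selectivity, while an increase in both fits a general inhibitor.

6. Validate the panel again before using dead bacteria, because pathway dependence follows the stimulus. With heat-killed *Escherichia coli* plus *Micrococcus luteus*, even *AttD* draws on both pathways and stops revealing Pickle loss. Pick transcripts whose induction is abolished in *Relish* or *imd* mutants and preserved in *spätzle* mutants.

7. Confirm each hit by rescue or over a deficiency, since an unrelated mutation in the stock can alter one peptide gene's response.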